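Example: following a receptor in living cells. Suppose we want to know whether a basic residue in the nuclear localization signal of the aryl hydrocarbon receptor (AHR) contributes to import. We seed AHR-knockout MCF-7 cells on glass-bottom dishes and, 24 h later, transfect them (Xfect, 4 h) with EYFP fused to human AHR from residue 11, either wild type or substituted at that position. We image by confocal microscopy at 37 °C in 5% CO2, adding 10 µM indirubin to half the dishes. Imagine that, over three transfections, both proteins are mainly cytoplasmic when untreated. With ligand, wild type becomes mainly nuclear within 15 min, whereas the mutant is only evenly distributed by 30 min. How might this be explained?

Unliganded AHR is held mainly in the cytoplasm in a complex with HSP90 and its partners. Ligand binding exposes the nuclear localization signal near the amino terminus, which a construct starting at residue 11 retains, and importins recognize its basic residues. EYFP lets us watch the resulting balance of import and export, and the knockout background removes competition from native receptor.

Could the tag or overexpression be setting that balance? Excess receptor can outnumber its chaperones and enter the nucleus without ligand, and a bulky tag could obstruct a nearby signal. If either effect were substantial, however, the wild-type fusion would be nuclear at rest or would respond poorly. Instead, it starts in the cytoplasm and moves within 15 min, as expected of functional AHR. The mutant has the same tag and delivery, and the difference holds over three transfections, so it is reasonably attributed to the substitution.

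The simplest explanation is that the basic residue contributes to efficient ligand-induced import. Replacing it probably weakens importin binding, so the receptor enters more slowly and, against continuing export, reaches only an even distribution in twice the time that wild type needs to become mainly nuclear. The fusion, at roughly 120 kDa, is too large to diffuse readily through nuclear pores, so the mutant's partial shift indicates that the remaining basic residues still support some active import. The signal is weakened but still works.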